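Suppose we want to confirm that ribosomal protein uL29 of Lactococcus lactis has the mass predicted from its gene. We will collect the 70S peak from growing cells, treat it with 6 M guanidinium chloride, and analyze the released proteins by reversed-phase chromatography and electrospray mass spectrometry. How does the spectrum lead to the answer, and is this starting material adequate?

Start with what reaches the detector. A chain of mass M carrying z extra protons appears at m/z = (M + 1.0073z)/z. Neighboring charge states establish z, giving M = z(m/z − 1.0073) in daltons. Nothing in this expression depends on how the ribosomes were associated.

Association matters when intact particles serve as a monomer control, because L. lactis 70S fractions can show numerous 100S dimers on cryo-EM grids. Here, guanidinium dismantles single and paired ribosomes alike, releasing identical uL29 chains. We therefore use the fraction as collected and compare M with the prediction.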